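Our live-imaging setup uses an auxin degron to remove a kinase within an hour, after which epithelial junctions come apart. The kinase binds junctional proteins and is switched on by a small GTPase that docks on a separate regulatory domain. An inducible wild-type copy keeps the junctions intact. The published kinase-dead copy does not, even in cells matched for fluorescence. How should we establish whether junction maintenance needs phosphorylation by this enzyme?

Most people would next mutate a second active-site residue. However, both substitutions could disturb the same conformation and lose the same junctional partner, so their agreement would add little. Rapid depletion and matched fluorescence do not exclude that.

Block activation from the regulatory domain instead. Choose a single residue that directly touches the GTPase, since replacing a whole motif may disrupt contacts between domains. Also build a fragment that lacks the kinase domain and retains the entire junction-binding region. Induce these beside your existing constructs at matched levels, add auxin, and score the junctions. Measure substrate phosphorylation for every variant in the same cells, because regulatory substitutions can leave activity behind or even raise it.

Then look for any construct that is inactive yet holds the junctions together. One such construct argues against a need for phosphorylation, despite the published mutant's failure. Rescue by the fragment in knockout cells would be stronger confirmation. If none rescues, report a catalytic requirement as plausible but unproven. Attribute a failure to lost partner binding only after testing that by co-immunoprecipitation.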